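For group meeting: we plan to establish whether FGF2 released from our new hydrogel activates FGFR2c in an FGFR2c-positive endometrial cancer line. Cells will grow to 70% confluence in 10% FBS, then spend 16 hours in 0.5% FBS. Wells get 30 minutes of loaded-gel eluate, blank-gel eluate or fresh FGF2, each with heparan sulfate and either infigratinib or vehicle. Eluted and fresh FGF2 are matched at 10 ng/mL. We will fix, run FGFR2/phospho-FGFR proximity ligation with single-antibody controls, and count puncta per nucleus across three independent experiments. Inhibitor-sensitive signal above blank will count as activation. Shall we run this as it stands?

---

The first consideration is what the cells do during the 16 hours in low serum. An FGFR2c-positive cancer line at 70% confluence may secrete enough FGF to stimulate itself, and some endometrial lines carry activating FGFR2 mutations. Either would give inhibitor-sensitive puncta without any contribution from the gel. However, the blank-eluate wells share that background, and the criterion requires signal above them. If the background left no room for a response, fresh FGF2 would also fail, so the result would not be mistaken for an inactive eluate.

The gel could shed material that binds heparan sulfate or disturbs the cells. Blank eluate covers stimulation by such material, while the matched fresh FGF2 would expose a substantial loss of potency. FGF2 is unstable when warm, and cells consume it, but both losses should be modest over 30 minutes at 10 ng/mL with heparan sulfate present. Some receptors will be internalised by then, although these remain accessible after routine permeabilisation, and the positive control has the same timing.

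Specificity comes next. Infigratinib inhibits several FGFRs, and phospho-FGFR antibodies generally recognise several too, but proximity ligation also requires the FGFR2 antibody to bind nearby. A phosphorylated neighbouring receptor could contribute, yet FGFR2 activation is much the simplest reading. FGF2 strongly prefers the c isoform to the b isoform, making the assignment reasonable in this line. The single-antibody controls address probe background, and the inhibitor tests dependence on kinase activity.

Finally, the exposure is too brief to change cell number appreciably, so puncta per nucleus is a fair measure, with the three independent experiments serving as the replicates.

None of these risks is likely to produce a misleading answer that the existing controls would miss. Yes, run it as it stands.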